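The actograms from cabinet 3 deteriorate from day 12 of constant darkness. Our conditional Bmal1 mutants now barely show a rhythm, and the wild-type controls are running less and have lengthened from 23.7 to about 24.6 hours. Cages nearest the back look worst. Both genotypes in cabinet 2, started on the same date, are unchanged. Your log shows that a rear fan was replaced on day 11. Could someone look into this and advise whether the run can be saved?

The likeliest cause is light getting in after the fan replacement. Dim constant light lengthens the period, suppresses running and weakens rhythms in mice, and the timing and rear cages both point there. We should check in this order:

1. Look for a missing baffle, an unseated gasket or an LED on the new fan. With the mice moved in darkness, put a bright lamp inside and inspect from the darkened room, then switch it off and look for internal glow. Dark-adapt for 15 minutes, since ordinary lux meters can miss leaks. Refit the baffle or cover the source without blocking airflow.
2. If it is dark, compare vibration and noise with cabinet 2, and remount or replace the fan if needed.
3. Check airflow direction and log temperature at the front and back for 24 hours, since heat also reduces running.

The run is probably partly salvageable. Days 1 to 10 should give usable period and amplitude estimates, and cabinet 2 stands. Exclude all cabinet 3 data from day 11 until the repair, and don't score those mutants as arrhythmic from it.

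If you need a longer record, re-entrain for two weeks in 12:12 and restart darkness, because light exposure leaves aftereffects on period. Postpone any timed tissue collection until then.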